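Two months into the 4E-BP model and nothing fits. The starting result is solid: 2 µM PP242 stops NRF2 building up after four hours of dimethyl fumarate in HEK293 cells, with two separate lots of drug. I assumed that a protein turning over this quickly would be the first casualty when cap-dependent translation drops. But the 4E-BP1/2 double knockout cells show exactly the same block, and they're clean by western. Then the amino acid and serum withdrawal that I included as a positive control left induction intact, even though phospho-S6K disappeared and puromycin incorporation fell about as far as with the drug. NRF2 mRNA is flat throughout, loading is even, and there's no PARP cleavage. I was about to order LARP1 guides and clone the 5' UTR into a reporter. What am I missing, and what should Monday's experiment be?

The likeliest explanation is that PP242 blocks NRF2 through a target other than mTOR. Despite its short half-life, NRF2 can still accumulate in HEK293T cells under Torin1, rapamycin or starvation. That may not hold in every line or with every activator, so check it in yours.

Your knockout argues against 4E-BPs, and starvation argues against both mTORC1 and reduced bulk translation. Two lots exclude a bad batch but share the same off-targets, and at 2 µM PP242 inhibits several other kinases, including PKCs, RET and JAK2. I'd hold the LARP1 guides and reporter.

On Monday, run vehicle, 250 nM Torin1, 500 nM AZD8055, 100 nM rapamycin and a PP242 series from 30 nM to 3 µM, each with and without four hours of dimethyl fumarate. Blot NRF2, phospho-S6K, phospho-4E-BP1 and phospho-Akt Ser473, and compare each rise in loading-normalised NRF2 with the rise in vehicle.

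- If only PP242 blocks induction despite equal mTOR inhibition, it's probably off-target, especially if the block needs more drug than the phosphosites do.
- If Torin1 and AZD8055 also block it, mTOR is back in play. mTORC2 or an mTORC1 output that survives starvation could explain it, so compare Rictor and Raptor knockdowns.
- If rapamycin blocks it too, revisit mTORC1, since starvation stress could be sustaining NRF2 independently.

Then try 10 µM MG132 for three to four hours with and without PP242. Normal NRF2 accumulation would suggest that synthesis is intact and PP242 affects stabilisation by dimethyl fumarate, while reduced accumulation points to synthesis without identifying the target. If it is off-target, test unrelated inhibitors of the candidate kinases, then confirm genetically.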